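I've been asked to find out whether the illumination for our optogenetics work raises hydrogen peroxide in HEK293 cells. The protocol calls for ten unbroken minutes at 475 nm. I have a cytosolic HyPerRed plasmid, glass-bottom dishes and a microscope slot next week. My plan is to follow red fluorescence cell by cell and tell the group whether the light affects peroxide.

The stimulating light will also be hitting the sensor for ten straight minutes. In budding yeast, that kind of exposure leaves HyPerRed level for a couple of minutes and then drives it down even as peroxide climbs, most likely through bleaching. If my cells do likewise, I could wrongly reassure everyone.

So I'll transfect separate dishes with peroxide-insensitive C199S and give them identical blue light and red imaging. I'll divide every cell by its own pre-light value, then divide each sensor value by the mean normalized C199S value for that time and intensity. Above 1 means more peroxide.

Is that sure to work? I can rely on the division to give relative changes whatever causes the dimming, as long as both probes lose the same fraction. I can't assume HEK293 cells will fade as yeast do, but the C199S dishes will tell me. If they drift far less than my expected signal throughout, baseline normalization will do. If they drift more, I'll report the ratio. I'm ordering the C199S plasmid today.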